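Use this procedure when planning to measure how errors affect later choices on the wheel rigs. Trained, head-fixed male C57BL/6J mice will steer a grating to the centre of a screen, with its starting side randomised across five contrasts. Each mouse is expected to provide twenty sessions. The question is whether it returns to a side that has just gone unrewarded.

1. Regress choice on bias, contrast and seven lags of wins and errors. Expect pooled error repetition, probably caused by disengaged spells on one side.
2. Separate those spells. A hidden Markov choice model (GLM-HMM) with stimulus and bias inputs is workable, and steep psychometric curves mark engagement.
3. Refit by state, keeping the original lags, because engaged trials tend toward switching. Report these weights alongside the pooled ones.
4. Repeat everything on simulated state-changing mice without history effects, since splitting could create switching. Claim switching only beyond the simulated level.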